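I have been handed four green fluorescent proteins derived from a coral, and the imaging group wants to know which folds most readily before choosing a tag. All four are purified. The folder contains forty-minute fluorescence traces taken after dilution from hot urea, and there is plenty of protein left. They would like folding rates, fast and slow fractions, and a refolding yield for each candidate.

Above all, I need to fit the slowest recovery separately and compare its rate with each protein's own maturation rate. Purified stocks can apparently hold immature molecules that refold and then light up for the first time. In GFP this typically supplies 10–20% of recovery at about 0.02 min⁻¹. Mistaking it for proline-limited folding understates that rate roughly eightfold, while leaving the term out should drag the slow folding rate down. Either could spoil my ranking.

Forty minutes may be too short, so I will start again. I will heat each protein for 10 minutes at 95 °C in 8 M urea with 1 mM DTT, alongside a second aliquot that also contains 5 mM dithionite to reduce the chromophore. Both get diluted 100-fold into aerated, dithionite-free buffer at 25 °C. Undenatured protein will give me the bleaching correction. I will read at least every 25 seconds initially and continue for five maturation half-times, nearly six hours at 0.01 min⁻¹.

For reduced samples, I will fit F = A[1 − exp(−kmat·t)]. Variants differ about tenfold, so I cannot borrow kmat. For unreduced samples, I will sum three such terms, leaving k3 free.

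If k3 matches kmat within uncertainty, my folding fractions are A1/(A1 + A2) and A2/(A1 + A2), with rates k1 and k2. I will list A3/(A1 + A2 + A3) as maturation and state that my yields exclude A3.

If the data do not support a third term, I will drop it. A mismatch sends me looking for aggregation or trapped intermediates. If kmat lies near k2, I will fix k3 at kmat and flag the amplitudes as uncertain.

The immature population is only inferred from close GFP relatives, so my coral proteins may differ. Matches across candidates with different maturation rates would be persuasive, especially if removing oxygen suppresses the phase.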